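"Resistant" can be the wrong label for cancer cells that ignore an inhibitor of the enzyme MTAP for six days. That is long enough for a fast line, but others prove highly sensitive by day twelve, possibly because extra enzyme protects them at first.

Likewise, fishing for sugar-binding proteins displayed on phage can yield nothing after the customary three rounds. Rare binders gain ground slowly, perhaps because they grip weakly, and need several more. Both schedules make a slow success resemble failure.

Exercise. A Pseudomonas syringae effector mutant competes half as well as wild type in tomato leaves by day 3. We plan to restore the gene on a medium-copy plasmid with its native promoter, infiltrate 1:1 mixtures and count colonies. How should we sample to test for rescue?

Solution. Rescue has an unknown speed, so any deadline might precede it. The complemented strain could be our slow cell line or scarce binder, and stopping when the defect appears could wrongly dismiss the gene.

In bean, on limited evidence, plasmid rescue can be absent at day 4 yet apparently complete at day 14. Tomato needs its own time course. From a wild-type growth curve, choose harvests during rapid growth, early plateau and late plateau, naming the last as primary beforehand. Compete both mutant and complemented strain against wild type at each. Withhold any verdict of failure until that last harvest, and accept rescue only if the plain mutant still lags.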